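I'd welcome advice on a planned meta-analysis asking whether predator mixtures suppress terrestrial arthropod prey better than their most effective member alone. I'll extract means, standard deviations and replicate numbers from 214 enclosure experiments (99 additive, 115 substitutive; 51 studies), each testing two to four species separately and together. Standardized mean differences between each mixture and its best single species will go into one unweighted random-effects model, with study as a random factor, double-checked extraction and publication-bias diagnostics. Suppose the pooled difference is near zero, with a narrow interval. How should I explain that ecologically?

The obvious reading is that mixtures match their best member, suggesting that one effective predator does most of the work and that complementarity adds little or is offset by interference.

That interpretation requires the two designs to estimate the same thing, and they do not. An additive mixture keeps the best predator at full density and adds others, typically giving two to four times as many individuals. It can beat the best species through numbers alone. A substitutive mixture holds total density constant, replacing half to three quarters of the best predators with weaker ones. Without complementarity or relief from competition within species, it should do worse.

These effects point in opposite directions, and your 99 to 115 split gives them almost equal influence. For illustration, effects of +0.35 in additive experiments and −0.30 in substitutive ones average almost exactly zero. A narrow interval describes the precision of that average, and a random study effect does not separate its components.

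Fit design as a moderator and report both estimates with their heterogeneity. Substitutive experiments test diversity at fixed density, while additive ones test whether adding other predators to the best one helps. In both, choosing the best species by its observed mean tilts the comparison somewhat against mixtures.

The pooled zero has no single ecological explanation as it stands. Conclude that mixtures match their best member only if the difference is near zero within each design.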